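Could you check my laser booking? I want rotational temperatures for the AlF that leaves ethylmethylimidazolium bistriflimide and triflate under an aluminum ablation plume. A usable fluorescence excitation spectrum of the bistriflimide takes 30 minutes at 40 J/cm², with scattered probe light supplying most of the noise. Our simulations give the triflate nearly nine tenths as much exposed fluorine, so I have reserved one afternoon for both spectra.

An afternoon is unlikely to cover the triflate. Expect a tenth or less of the bistriflimide signal. Both anions present CF₃ groups, but the anion's identity can change AlF yield more than tenfold at similar exposure, probably through competing reactions or loss of AlF.

Budget with a signal ratio r of 0.07–0.10. Because background dominates your noise, equal spectral quality takes the reference time multiplied by 1/r². Your 30 minutes becomes roughly 50–100 hours.

That range comes from one apparatus, so spend the afternoon measuring your own ratio:

1. Keep the high fluence and tune to a strong AlF feature.
2. Alternate the liquids at identical fluence.
3. Integrate each signal over ablation–probe delay, ending before AlF returns from the walls.
4. Divide triflate by bistriflimide and recalculate the booking.

If the answer is unaffordable, reduce the scattered light or record fewer rotational lines. Even when signal shot noise dominates, time scales as 1/r, so a full spectrum would need five to seven hours.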